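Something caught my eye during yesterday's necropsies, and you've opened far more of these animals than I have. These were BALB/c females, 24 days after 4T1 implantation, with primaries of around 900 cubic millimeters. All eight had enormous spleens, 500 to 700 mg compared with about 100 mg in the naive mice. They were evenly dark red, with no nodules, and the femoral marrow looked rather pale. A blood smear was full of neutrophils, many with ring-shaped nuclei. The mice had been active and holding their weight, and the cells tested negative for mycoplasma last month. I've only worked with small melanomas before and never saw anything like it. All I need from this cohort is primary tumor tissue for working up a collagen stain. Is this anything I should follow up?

No, this is the expected picture for 4T1 and needs no follow-up for your purposes. The tumor secretes G-CSF and other growth factors that drive a leukemoid reaction, with massive neutrophil production in both marrow and spleen. Spleens of 500 to 700 mg are typical at this stage and tumor size.

Everything you saw fits. The spleen is evenly dark red because its red pulp has expanded with extramedullary hematopoiesis, and the marrow is pale because granulocyte precursors have crowded out the red cell lineage. Ring-shaped nuclei are a normal feature of developing mouse neutrophils, which are now being released in large numbers. Small melanomas such as B16 rarely provoke anything on this scale. With all eight affected alike, active and holding their weight, there is no reason to go looking for infection.

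Your primaries are fine for working up the collagen stain. Cut slices 3 to 4 mm thick, fix them in 10% neutral buffered formalin for about 24 hours, and move them to 70% ethanol until processing. Tumors this size often have necrotic centers, so include the viable rim and the border with surrounding tissue. Picrosirius red on 5 µm sections is a good starting point, and a piece of skin on the same slide makes a handy positive control.

If you later run cohorts for longer, watch for labored breathing and loss of body condition. 4T1 spreads to the lungs, and the growing tumor and spleen can mask weight loss.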